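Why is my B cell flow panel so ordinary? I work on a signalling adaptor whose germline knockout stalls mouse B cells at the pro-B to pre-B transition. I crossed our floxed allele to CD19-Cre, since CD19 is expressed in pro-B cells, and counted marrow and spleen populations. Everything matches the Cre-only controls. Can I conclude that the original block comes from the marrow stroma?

Best answer: Not yet, because your cells may cross that checkpoint with the adaptor still inside them. CD19-Cre excision is often partial in marrow and more complete in spleen, and protein disappears later than its gene. A clean splenic blot would therefore settle little.

Sort pro-B, pre-B, immature and mature cells and quantify the excised allele. Then do the decisive measurement, which is intracellular adaptor staining at each stage. Divide the deleted cells' signal by that of equivalent control cells, subtracting background from both. Without an allele reporter, sort by staining level and genotype the fractions. A block is expected only if most pro-B cells have already run out of adaptor.

Also follow the excised share within each mouse. A climb suggests tolerated, ongoing deletion, and a drop suggests that escapees are taking over. Check downstream phosphorylation, with germline cells as your reference.

If protein persists, try the earlier Mb1-Cre and validate it likewise. To address the stroma directly, make reciprocal marrow chimeras with the germline knockout.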